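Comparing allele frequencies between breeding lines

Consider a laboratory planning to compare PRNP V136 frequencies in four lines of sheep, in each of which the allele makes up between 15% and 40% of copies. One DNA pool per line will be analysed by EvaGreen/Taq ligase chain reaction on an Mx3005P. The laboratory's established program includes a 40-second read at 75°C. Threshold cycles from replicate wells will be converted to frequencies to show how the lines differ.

The length of the read becomes important when this assay is used to find rare alleles. Relative to 30 seconds, a 40-second hold makes wild-type signal appear some two cycles earlier and raises the detection and quantification limits about threefold, with no change in efficiency. Work near or below 1% therefore calls for the shortest reliable hold.

These lines, however, all carry the allele at 15% or more. Their signal arrives well ahead of background, and at such frequencies a hold of 30–40 seconds is adequate. The established program is suitable, and the work follows the normal routine.

Begin by pooling equal amounts of DNA from each animal and amplifying the target to plateau by PCR. To keep replicates close, incubate 10 µl of product with exonuclease I (2 units) and Antarctic Phosphatase (15 units), first at 37°C for 90 minutes and then at 68°C for 45 minutes. A 400-fold dilution serves as template. Prepare the Taq ligase reactions cold, with the usual probe set, in which one probe on each strand has a predicted Tm of 65–67°C. Cycle with a 6-second ligation at 54°C and the existing 75°C read.

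On the same plate, place standards that bracket the expected frequencies, known genomic mixtures to confirm accuracy, and about 25 wild-type samples. Regress the standards as Ct = a + b × log10(frequency). The wild-type mean Ct, m, and standard deviation, s, give the limits to record with the run, 10^((m − k × s − a)/b), where k is 3 for detection and 10 for quantification.

Each pool's frequency is then 10^((Ct − a)/b), and the spread among its replicates indicates the precision of the measurement. Keep the 40-second read, and compare the four lines on those estimates.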